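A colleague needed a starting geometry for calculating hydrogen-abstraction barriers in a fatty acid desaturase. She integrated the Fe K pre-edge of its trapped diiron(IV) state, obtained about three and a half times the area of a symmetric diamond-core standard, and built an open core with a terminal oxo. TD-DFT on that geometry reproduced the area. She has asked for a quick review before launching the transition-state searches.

Pre-edge intensity arises when short, uneven Fe–O bonds mix iron 4p character into 3d orbitals, and bridging bonds can do this too. Distortion alone can roughly quadruple a closed core's calculated area, so her match does not establish the terminal oxo on which every barrier would depend. That factor is thinly supported, and she should test it with her own ligands. Before any searches, she should compare open and distorted closed models with EXAFS and Mössbauer data. An Fe–Fe separation of at least 3.2 Å with similar irons would support her geometry. About 2.8–3.0 Å with very different isomer shifts would favor a distorted closed reactant.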